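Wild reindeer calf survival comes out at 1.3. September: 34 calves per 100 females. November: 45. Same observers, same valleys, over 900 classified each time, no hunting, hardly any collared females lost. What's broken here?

Probably the assumption that both counts sampled the same mix of animals. Dividing 45 by 34 only estimates survival if they did, and female deaths can't explain it, since you'd need to lose about a quarter of them.

My first suspect is regrouping around the rut, which can raise the observed ratio even while calves die. Females with calves may join visible groups later than other females, so the same observers in the same valleys could miss them in September. Or females without calves were elsewhere in November. Neither is certain, so compare collar locations with your coverage and the groups you counted on both dates, by calf status if known. Next is young males being counted as females in September, which would depress that ratio. Look for a matching rise in young males in November, and recheck any photographs.

Chance could also contribute, because 900 animals in a few herds is a small effective sample. Bootstrap by group and see whether the interval reaches below 1.

Report the two ratios with their dates, with survival not estimable from this pair, and compare years at matching dates. Next time, find groups by collar across the whole range, or follow calves at heel of collared females.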